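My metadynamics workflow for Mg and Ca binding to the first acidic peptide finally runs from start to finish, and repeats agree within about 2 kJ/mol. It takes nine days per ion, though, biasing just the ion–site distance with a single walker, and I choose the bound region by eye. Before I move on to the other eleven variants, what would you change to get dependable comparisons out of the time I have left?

I'd add the ion's water coordination number as a second biased variable. Magnesium exchanges water on a microsecond timescale, so distance alone misses the slow step, and repeats can agree while missing the same states. Check your existing runs for repeated transitions between direct and water-separated binding.

At nine days per ion, the remaining variants need about 200 days serially, so spend a week tuning on the first peptide. Try well-tempered metadynamics with 1 kJ/mol hills every picosecond, a bias factor of 10 to 15, and a distance wall just into the unbound plateau. Store the bias on a grid, use a neighbour list for coordination, and repartition hydrogen masses for 4 fs steps. Four to eight walkers shorten each wait, but on fixed hardware, running variants side by side is about as efficient.

Replace the choice by eye with one rule, such as cutting at the barrier after the solvent-shared minimum. Integrate over that region, correct to 1 M, and check that shifting the boundary by 0.05 nm barely matters.

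That same week, check each ion's binding to acetate against experiment. If you scale charges, using 0.8 for both can underbind calcium and create a false magnesium preference. If calcium comes out weak, try 0.85 for it and its binding partner, and recheck.

Then freeze the protocol and compare Mg minus Ca differences across variants, where some systematic error cancels. Treat gaps below about 3 kJ/mol as unresolved, and save extra repeats for those that matter. If time is still short, run the most contrasting variants first.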